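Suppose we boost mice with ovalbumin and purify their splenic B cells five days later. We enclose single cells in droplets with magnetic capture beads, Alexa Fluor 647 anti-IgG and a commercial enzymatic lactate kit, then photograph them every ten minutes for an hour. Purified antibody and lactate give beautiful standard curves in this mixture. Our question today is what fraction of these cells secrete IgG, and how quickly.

Before touching the bead signal, plot the dye's brightness across each whole droplet. You would expect flat lines, since the droplets are sealed. But live B cells and this kit together can destroy the fluorescence, apparently by oxidation. Expect falling traces in anywhere from a tenth to over half of occupied droplets. Our standards contained no cells, so they could never warn us, and a bead-to-droplet ratio can hide the decline.

We therefore run the same cells with and without kit, using empty neighbors to check photobleaching. For each occupied droplet, subtract the lowest later intensity from the first, then divide by the first. Flag anything above the median plus three standard deviations of occupied, kit-free droplets.

Report how many are flagged, and write "unmeasurable" for their IgG. Zero would be a claim we cannot support. Can we just drop them? That favors cells releasing less lactate and possibly more IgG, though the latter evidence is weaker. Check by comparing unflagged cells with the kit-free run. If fading is common, that run answers today's question.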